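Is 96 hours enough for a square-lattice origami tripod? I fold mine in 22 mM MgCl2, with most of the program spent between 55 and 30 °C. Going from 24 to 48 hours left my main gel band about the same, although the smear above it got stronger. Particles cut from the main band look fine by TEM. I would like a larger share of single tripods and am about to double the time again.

Go shorter. Your tripods may already be folded before 55 °C, and the extra warm hours probably just make multimers. Locate the folding window by recording static light scattering from your mixture, denaturing at 67 °C and then cooling one degree per 30 minutes. Keep the steps where intensity jumps, each long enough to level off. Then run 67 °C for 15 minutes, those steps, and a fast chill to 4 °C. Expect hours in total. Designs differ and scattering includes aggregates, so verify with another gel and TEM.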